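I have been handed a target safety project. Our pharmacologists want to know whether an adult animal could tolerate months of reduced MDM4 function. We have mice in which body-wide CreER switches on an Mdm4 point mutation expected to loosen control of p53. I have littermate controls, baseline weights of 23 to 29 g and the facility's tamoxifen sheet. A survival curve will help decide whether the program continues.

Ordinarily I would inject tamoxifen in oil intraperitoneally, but that could condemn a tolerable target. In mice with E3-dead MDM2, this route can cause severe gut injury that the same doses under the skin avoid. The suspicion is that the abdominal bolus stresses the intestine just as p53 builds up. My controls would give no warning, since they lack the sensitivity.

That evidence is thin, concerns a different allele and does not separate oil from local drug exposure or absorption rate. I therefore need a pilot.

First I will get subcutaneous dosing onto our animal protocol. All my mice exceed 20 g, so they get 3 mg on day 1 and 2 mg on days 2–4. Volume is dose divided by concentration, which at 20 mg/mL means 150 µL and then 100 µL daily. I will rotate sites across the back and look for leaks.

I will start with a few mutants and Cre-positive wild-type littermates, weigh them daily, and collect tissues 5 and 10 days after the first dose.

Healthy mice mean little if induction failed. I need allele-specific PCR, p53 staining and ideally a Cre reporter. Conditional Mdm2 deletion mice, if I can borrow some, should lose weight by about day 4. I will measure recombination again at the end, in case unswitched cells take over.

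The MDM2 pattern is my provisional guide: gut and spleen p21 rises around day 5 and settles by day 10 while p53 remains high, with liver and pancreas following later. Weight can hide damage there, so I will order plasma lipase, ALT and AST.

The main cohort needs both sexes and spare animals, with male hernias around day 60 logged separately. If mutants sicken early, I will compare routes at matched dose and recombination before telling anyone the target is unsafe.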